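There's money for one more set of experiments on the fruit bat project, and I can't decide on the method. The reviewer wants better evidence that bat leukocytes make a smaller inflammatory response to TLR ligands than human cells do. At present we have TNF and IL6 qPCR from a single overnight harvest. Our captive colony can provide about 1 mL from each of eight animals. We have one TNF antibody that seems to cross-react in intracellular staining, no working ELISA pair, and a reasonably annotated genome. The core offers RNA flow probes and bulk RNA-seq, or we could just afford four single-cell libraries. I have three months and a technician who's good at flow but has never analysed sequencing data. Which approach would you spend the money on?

I'd spend it on bulk RNA-seq with an early and a late harvest, and pay the core to do the analysis. Your main weakness is that two genes at one time can't distinguish a smaller response from a briefer or different one. A species that responds strongly but shuts down sooner can look unresponsive by morning. Sequencing also avoids comparing species through antibodies or probes with unequal sensitivity.

Use all eight bats and eight humans, processed identically and in mixed batches, with the same short delay from bleed to stimulation. Expect roughly one to a few million PBMCs per bleed, enough for six wells of 100,000 to 150,000 cells. I'd run medium, LPS at 100 ng/mL and R848 at 1 µg/mL, harvested at 4 and 18 hours. That makes 96 low-input libraries, at around 20 million reads each. If that's too expensive, drop a ligand before dropping animals or the early harvest.

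Pilot two bats first, checking yield, RNA quality and a tenfold dose either side by qPCR, so you aren't simply measuring a difference in sensitivity. Bat kinetics may or may not differ, so as cells allow, also sample both species at 2, 4, 8 and 18 hours, and move the early harvest if it would miss the briefer response. Aim to submit samples by week six, and book the analyst now. Ask for one-to-one orthologues and a species by treatment interaction that accounts for donor. Specify your inflammatory gene set beforehand and report early response size and persistence separately. Give baseline expression too, since a high baseline can shrink fold changes. Intact interferon induction alongside weak inflammatory induction would be especially persuasive.

The main trap is cell composition, because fewer monocytes could explain the whole result. Have your technician estimate them in every sample by cytospin and scatter. Spare cells can go into a five-hour TNF stain with brefeldin A, as supporting evidence only, since weaker staining could reflect poorer antibody binding.

RNA flow would be better if the reviewer specifically wants responses per cell, or if you can't get analysis support, but custom probes take time and it needs more cells. I'd choose single-cell sequencing only if identifying the responding cell type were essential, as four libraries require pooling and genetic demultiplexing to retain replication, which is ambitious in three months.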